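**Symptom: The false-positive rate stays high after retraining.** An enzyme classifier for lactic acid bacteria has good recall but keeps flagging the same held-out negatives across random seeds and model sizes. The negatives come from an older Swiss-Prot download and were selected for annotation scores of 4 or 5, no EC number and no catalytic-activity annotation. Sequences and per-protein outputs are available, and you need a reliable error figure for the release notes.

**Possible cause:** Some negatives are enzymes. Plentiful annotation does not guarantee that catalysis appears in the fields you filtered, and retraining cannot repair test labels.

**Check:** Fetch the newest records for the entire negative set, tracing obsolete entries through exact sequence matches to archives. Keep model outputs out of view. Identify inhibitors, pseudoenzymes and noncatalytic subunits before trusting any name, then assign grades.

- Enzymes have an explicit EC, reaction or catalytic Gene Ontology annotation.
- Likely enzymes have only name, family or tentative support.
- Nonenzymes have a recognized noncatalytic job and nothing indicating catalysis.
- Uncertain entries have sparse or contradictory evidence.

Spot-check each grade, then calculate its size, average probability and share flagged.

**Interpretation:** Higher shares in the first two grades point toward faulty labels. Flagged nonenzymes probably reflect faults in the model. Confidence alone cannot separate the two, and annotations inferred from homology may err along with the classifier.

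**Fix:** Describe the original figure as positive calls among proteins lacking enzyme annotation. Add the nonenzyme rate, both excluding and including uncertain entries, because the clearest cases may flatter the model.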